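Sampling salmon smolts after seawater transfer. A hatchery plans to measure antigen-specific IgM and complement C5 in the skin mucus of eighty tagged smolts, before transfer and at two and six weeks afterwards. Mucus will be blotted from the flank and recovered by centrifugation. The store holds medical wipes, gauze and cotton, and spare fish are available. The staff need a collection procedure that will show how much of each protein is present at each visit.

Compare each material with a no-absorbent control, separately for each protein. Split scraped mucus from spare fish into equal aliquots, spin them through filters with or without absorbent, and assay matched aliquots together. Percentage recovery is 100 × absorbent concentration / control concentration. Choose materials giving high, consistent recovery in weak and strong samples.

Using one material throughout is insufficient because losses are selective. Wipes tend to preserve IgM but lose C5, gauze tends to do the reverse, and cotton can lose both. Few products have been checked, so let the hatchery's own recoveries decide.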